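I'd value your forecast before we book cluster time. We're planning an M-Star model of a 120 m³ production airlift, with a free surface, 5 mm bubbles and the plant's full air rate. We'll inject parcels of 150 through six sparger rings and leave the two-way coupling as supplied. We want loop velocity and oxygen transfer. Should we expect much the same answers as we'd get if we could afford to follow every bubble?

Your shortcut acts on the part of the model that does the pumping. Whenever many driving bodies are treated as one, the rule for adding their forces decides how much pumping survives, however faithfully their volume is conserved.

M-Star's supplied rule has been a square root, so your parcels would transmit only about 8% of their bubbles' force. Expect a much slower loop than individual tracking would give, possibly with a believable kLa. At pilot scale, just 50 per parcel halves the velocity and scarcely alters kLa. The size of the gap in your vessel is less certain.

The setting to examine is the third-law coupling exponent. Raising it from 0.5 to 1 closes the velocity gap in pilot vessels, but at your scale it can put too much force into single cells. Look for an unstable surface and local gas fractions above one. If they appear, try 0.9, remembering that this still transmits only about 60% of the force. Then run several parcel sizes N and fit mean velocity to U = U₁N^β, treating U₁ as a rough estimate for individual bubbles.

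A large, heavily gassed vessel also has swarm effects that individual tracking can miss and a reduced exponent may mimic. Make your final choice of exponent and parcel size together, against circulation and holdup measured in the plant.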